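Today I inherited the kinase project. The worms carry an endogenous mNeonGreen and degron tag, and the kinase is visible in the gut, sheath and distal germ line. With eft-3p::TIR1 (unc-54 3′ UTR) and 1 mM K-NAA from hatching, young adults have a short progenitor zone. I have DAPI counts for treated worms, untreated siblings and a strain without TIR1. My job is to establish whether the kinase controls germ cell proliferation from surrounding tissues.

My counts show that depletion matters, but they cannot locate it. This driver is meant to be somatic, yet it can strip a target from germ cells too, and both controls would look the same either way. The evidence is narrow and other labs' findings vary, so I must check our kinase.

I'll cross in an independent germline marker and repeat the exact treatment. At the gonad's middle plane, I'll average green signal over three distal regions. The fraction remaining is (test − background)/(reference − background). Background comes from untagged worms with driver and marker, and the reference is tagged worms without TIR1. I'll image untreated animals too, since TIR1 can act without auxin.

Next I need sun-1p::TIR1 for the germ line, ges-1p for gut and lim-7p for sheath, all measured identically. A short zone with sun-1p means a germline role. A short zone with a somatic driver and preserved germline kinase means non-autonomous action, especially if equally deep germline depletion does nothing. I'll cross-check with germline-restricted versus whole-animal RNAi. For now, I'll record the site as unresolved.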